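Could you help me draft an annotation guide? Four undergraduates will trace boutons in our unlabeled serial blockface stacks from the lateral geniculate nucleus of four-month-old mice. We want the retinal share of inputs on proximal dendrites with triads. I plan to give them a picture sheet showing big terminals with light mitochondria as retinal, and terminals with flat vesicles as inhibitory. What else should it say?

Build the guide around the question "Does anything synapse onto this bouton?" Pictures won't suffice, because in your tissue the dendritic terminals of interneurons (F2 boutons) share a size range with retinal ones, and some have light mitochondria. Flat vesicles may not be resolvable either. I would give the students these rules.

1. Flag boutons with light or doubtful mitochondria, including small ones.
2. Scroll through each from end to end, recording the direction of every synapse.
3. Record a synapse only when two or more adjacent sections show parallel membranes and vesicles docked on the sender's side. Adhesion junctions, common on retinal boutons, don't count.
4. Enter "F2" if the bouton both sends and receives.
5. Enter "unresolved" if it leaves the stack with no input seen.

Results aren't the same in every lab, so start with a shared set of fully contained boutons. Let one student score by mitochondria alone and another independently reclassify those with inputs, then compare their retinal shares. Throughout the project, have them enter complete, light boutons without inputs as "putatively retinal."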